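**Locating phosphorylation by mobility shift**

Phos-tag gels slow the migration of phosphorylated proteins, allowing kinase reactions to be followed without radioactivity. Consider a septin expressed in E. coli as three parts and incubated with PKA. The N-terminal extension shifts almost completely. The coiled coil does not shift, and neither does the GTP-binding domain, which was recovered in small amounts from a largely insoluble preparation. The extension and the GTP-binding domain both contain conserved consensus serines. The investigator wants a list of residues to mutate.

It is tempting to list only the extension's serines. However, a screen of whole domains favors flexible, soluble regions, whatever the detection method. A fragment that folds badly may remain unmodified although a shorter piece of it is an efficient substrate. The frequency of this failure is not established, so it must be checked directly.

1. Mark all predicted sites and their conservation, including those within the GTP-binding fold.
2. **Cover each cluster in or beside the fold with both a longer fragment and a nested one.** About 200 and 120 residues are reasonable starting lengths. Cut into the domain where necessary, preferably in loops, and leave flanking residues around each site. This step does the most to prevent a missed site.
3. Record the solubility of each construct. A clean band is no proof of folding.
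4. Assay the pairs together, supplying any activator the kinase requires. Include kinase-dead, tag-only and no-substrate controls.
5. Load equal molar amounts, subtract background, and calculate shifted intensity divided by the sum of shifted and unshifted intensities. Advance a region if any fragment covering it shifts reproducibly and only with active kinase.
6. Shorten negative fragments that contain predicted sites, or move their boundaries. Set a region aside provisionally only after short, soluble versions fail too.
7. Mutate conserved sites from every positive region. The extension's nearly complete shift does not make its sites more important than those in the fold.

Truncation may uncover normally buried residues. Confirm each site by alanine substitution or mass spectrometry, seek it in native septin, and test alanine and glutamate versions for rescue of a null mutant. Failure of both may reflect structural damage or a need for phosphorylation cycling.

Nested pieces matter less if folded, active full-length protein is available, and can mislead if the kinase needs a distant docking site.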